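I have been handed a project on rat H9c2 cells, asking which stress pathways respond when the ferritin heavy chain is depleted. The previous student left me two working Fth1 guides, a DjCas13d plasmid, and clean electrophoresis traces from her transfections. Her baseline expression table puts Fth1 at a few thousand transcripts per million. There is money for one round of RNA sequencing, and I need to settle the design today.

The natural first move is to keep the working plasmid, perhaps at a gentler dose, and trust the clean traces. But that much Fth1 will activate plenty of Cas13d, which then attacks unrelated RNAs. DjCas13d can alter hundreds of genes that way with normal-looking rRNA, and I might mistake them for iron stress. A gentler dose is not reliably safe, because the distortion can accompany even weak knockdown. A non-targeting guide never triggers it, so I cannot subtract it either.

I will put both spacers into hfCas13d, expecting comparable depletion and much less disturbance. If depletion disappoints, I will design more guides.

Labs disagree about these enzymes, and I cannot assume the ranking holds in rat cells. For each enzyme I will include an untargeted fluorescent reporter and compute targeting signal over non-targeting signal at 48 hours. Ratios consistently below one would warn me, although normal ones would not prove specificity. My sequencing money goes to hfCas13d with Fth1 and non-targeting guides, and I will recheck the main pathways using siRNA.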